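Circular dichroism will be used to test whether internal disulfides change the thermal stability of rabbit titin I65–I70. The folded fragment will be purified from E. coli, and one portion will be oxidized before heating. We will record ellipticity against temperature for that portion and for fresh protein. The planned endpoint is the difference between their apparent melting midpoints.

Oxidation will use 1 mM CuCl₂ alongside 0.3% hydrogen peroxide for one night at room temperature, without chelators or reductants. Whatever the instrument, this fragment's buried cysteines remain mostly unpaired after days in peroxide alone, and matching melts could be misread as showing that disulfides have no effect.

Size exclusion will remove the reagents. Intact mass and aggregation will be checked, since damage from the treatment could also shift a melt. We will compare midpoints at identical heating rates and report the treated sample as mostly, though incompletely, disulfide bonded.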